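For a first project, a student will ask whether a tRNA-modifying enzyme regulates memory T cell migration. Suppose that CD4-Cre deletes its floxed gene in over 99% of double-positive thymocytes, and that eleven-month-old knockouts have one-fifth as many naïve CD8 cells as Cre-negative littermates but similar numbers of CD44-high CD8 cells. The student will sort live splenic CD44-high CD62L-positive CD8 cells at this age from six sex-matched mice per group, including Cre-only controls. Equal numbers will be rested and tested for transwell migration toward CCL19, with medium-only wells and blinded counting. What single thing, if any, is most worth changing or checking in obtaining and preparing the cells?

Let's start with what we count in the lower well: cells that carried CD44 and CD62L and crossed the membrane. Medium-only wells cover baseline motility, live sorting and equal inputs limit differences in starting material, and resting lets both groups recover from the sort. Cre-only mice address Cre toxicity, while sex matching and blinding handle other obvious biases. None of that tells us whether the migrating cells lack the enzyme.

Deletion above 99% sounds decisive, but we measured it in thymocytes, and we are collecting peripheral cells at eleven months. The fivefold loss of naïve cells suggests that deleted cells mature, survive or divide poorly. Any rare cell that escaped deletion would have an advantage, along with spare room and months in which to expand. CD8 cells proliferating in a depleted compartment become CD44-high and often remain CD62L-positive, which puts them right in our gate. Even a hundredfold expansion takes only about seven divisions.

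So the preserved CD44-high numbers could mean that memory cells tolerate losing the enzyme, or that escapees have filled the compartment. CD4-Cre is largely off in mature CD8 cells, so we cannot count on later deletion. Normal migration might then simply mean that we compared enzyme-positive cells with enzyme-positive cells, and altered migration might reflect their history of expansion. We could refine the gate to separate virtual memory from antigen-experienced cells, but escapees could occupy either subset. Younger mice would reduce the opportunity for takeover without excluding it.

The risk that our sorted knockouts are largely undeleted is serious enough to check before running the transwells. We should take an aliquot of the sorted CD44-high CD62L-positive cells from each mouse and quantify the remaining floxed exon by genomic qPCR against Cre-negative cells. If much of it remains, these cells cannot answer the student's question.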